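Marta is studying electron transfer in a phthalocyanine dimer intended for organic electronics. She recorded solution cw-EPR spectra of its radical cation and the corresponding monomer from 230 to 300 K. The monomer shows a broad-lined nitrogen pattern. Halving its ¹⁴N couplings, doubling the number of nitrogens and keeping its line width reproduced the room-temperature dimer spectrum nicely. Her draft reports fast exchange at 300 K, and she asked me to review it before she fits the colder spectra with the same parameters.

Reporting this now would claim a fast limit that the fit cannot establish, and would risk overestimated rates. Hopping narrows the contribution of unresolved protons by up to √2, while finite exchange adds broadening. These effects can cancel, so nitrogen-only exchange simulations may still fail. Marta should measure the proton couplings by frozen-solution ¹H ENDOR and exchange the largest isotropic ones alongside nitrogen. She should then refit the monomer's residual width at each temperature with those protons included, fix it, and fit only the dimer's rate. The cancellation is inferred, so she should also compare fits without protons.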